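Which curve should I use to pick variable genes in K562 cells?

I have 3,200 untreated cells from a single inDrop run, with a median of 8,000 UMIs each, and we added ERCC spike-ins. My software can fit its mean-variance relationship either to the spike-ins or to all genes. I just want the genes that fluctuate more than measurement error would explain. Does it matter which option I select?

Technical noise in endogenous droplet UMI counts is nearly Poisson after allowing for depth. Skip both fits, since spike-ins can be much noisier and an all-gene curve swallows biology.

Remove the ERCCs. Using gene counts k_i and remaining totals N_i over n cells, calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Your baseline is V = M. Keep genes whose V/M beats repeated Poisson(N_i × M) simulations at a controlled false discovery rate. Other groups report mixed results, so check that faint genes score around one.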